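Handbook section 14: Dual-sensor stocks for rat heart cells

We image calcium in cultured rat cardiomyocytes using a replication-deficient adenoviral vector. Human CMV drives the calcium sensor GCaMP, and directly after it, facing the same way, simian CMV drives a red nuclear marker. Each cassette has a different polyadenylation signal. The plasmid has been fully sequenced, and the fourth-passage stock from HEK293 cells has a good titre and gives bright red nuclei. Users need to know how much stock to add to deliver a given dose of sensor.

Do not dose from titre alone. Human and simian CMV share only about 61% identity, yet they can recombine during vector growth and nearly eliminate the gene between them within three passages. Here that gene is GCaMP. Deleted genomes still grow and make red nuclei, while the plasmid can remain perfectly stable in bacteria. Until tested, assume that intact genomes may be a small minority.

1. Draw the expected deletion product, with one hybrid promoter followed by the red marker. Use it to choose digests that distinguish the two genomes, including one that releases GCaMP on its own fragment.

2. Extract DNA from purified vector at the passage used for imaging, because losses can accumulate with growth.

3. Digest it beside the parental plasmid, which supplies the intact pattern. New bands and a GCaMP band that is weak relative to backbone bands indicate deletion.

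4. Measure GCaMP and backbone copies by quantitative or digital PCR. The retained fraction is (GCaMP/backbone in vector) divided by (GCaMP/backbone in plasmid). Multiply the genome dose by this fraction to estimate the sensor gene dose. The fraction is an upper bound on intact genomes, since PCR checks only a short stretch.

5. If loss is substantial, rebuild with human CMV and human EF1α, keeping different polyadenylation signals. This matters most, and new builds should start here even if expression falls somewhat. A diverged CMV is an unsafe partner because short conserved stretches probably suffice for recombination.

6. If both genes need CMV and some singly labelled cells are acceptable, mix two single-cassette vectors and titrate their ratio. Neither genome then carries the repeat.

7. Check every rebuild in the same way. Evidence for the human and simian pair is thin and qualitative, there is no established loss rate or safe identity threshold, and stability may vary with the transgene.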